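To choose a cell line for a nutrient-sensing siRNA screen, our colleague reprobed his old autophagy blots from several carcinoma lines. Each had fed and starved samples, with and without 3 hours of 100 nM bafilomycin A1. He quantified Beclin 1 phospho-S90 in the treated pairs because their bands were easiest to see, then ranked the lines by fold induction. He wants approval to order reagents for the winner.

Hold the order until he recalculates the ranking. Bafilomycin at this exposure can raise phospho-S90 in fed cells, so an excellent starvation responder could rank last simply because its denominator rose. He should normalize phospho-S90 to total Beclin 1 and rank by starved divided by fed, using only the untreated pairs. Comparing treated with untreated fed cells will show each line's drug response, whose size cannot be assumed. Reactive oxygen species are the likely cause, on limited evidence. He can check whether 1 hour of pretreatment with 5 mM N-acetylcysteine prevents it.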